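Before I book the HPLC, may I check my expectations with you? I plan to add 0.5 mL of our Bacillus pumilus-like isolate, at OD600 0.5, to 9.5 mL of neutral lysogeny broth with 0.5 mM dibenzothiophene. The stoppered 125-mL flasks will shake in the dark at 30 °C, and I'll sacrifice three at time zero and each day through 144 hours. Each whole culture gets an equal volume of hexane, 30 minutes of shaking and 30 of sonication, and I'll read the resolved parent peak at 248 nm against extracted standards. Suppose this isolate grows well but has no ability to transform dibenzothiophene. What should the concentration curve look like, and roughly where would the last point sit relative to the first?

I start with the amount present: 0.5 mM in 10 mL is about 0.9 mg of dibenzothiophene, far above its water solubility, so most will be solid or stuck to glass and cells. That would make aliquots erratic, but extracting each whole culture in its own flask collects all of those pools.

Could it disappear unaided? I can't see a credible route. It is a stable aromatic compound with nothing to hydrolyse, darkness excludes photolysis, and neutral broth at 30 °C is far too mild to oxidise its sulfur appreciably. Evaporation is also minor, since the closed headspace holds well under one percent of the dose. A bare rubber stopper could slowly absorb some vapour, so I'd use glass or a PTFE facing.

Then I ask whether recovery really cancels against the extracted standards. Late flasks contain much more biomass than the standards or time-zero flasks, and cells could retain compound or stabilise an emulsion. But that is roughly a few tens of milligrams of dry cells, only a fraction of it lipid, competing with 10 mL of hexane through an hour of shaking and sonication. I'd expect a loss of a few percent at most once the phases separate. Even an emulsion mainly reduces the volume of clear hexane available, with little effect on its concentration.

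So I expect an essentially flat curve near the starting concentration of about 0.5 mM, however well the isolate grows. The 144-hour point should sit at roughly 90 to 100 percent of the first, probably within extraction scatter, with no sustained decline tracking growth.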